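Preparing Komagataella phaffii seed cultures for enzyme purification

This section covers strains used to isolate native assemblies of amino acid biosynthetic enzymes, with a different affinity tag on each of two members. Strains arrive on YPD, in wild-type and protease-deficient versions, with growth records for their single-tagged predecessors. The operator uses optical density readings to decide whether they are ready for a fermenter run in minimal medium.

1. Gather untagged, single-tagged and double-tagged strains, however safe the design looks. In Saccharomyces, individually benign C-terminal tags on Arg2 and Arg5,6 can jointly cause arginine dependence, although cleavage should leave the kinase that Arg2 binds untagged.
2. Include every host genotype, because the vulnerable pair can change.
3. Spot washed dilutions on YPD, minimal, and minimal plus the pathway's product, since YPD conceals auxotrophy.
4. Check that liquid growth continues after redilution in minimal medium, because reserves might support two doublings.
5. Retag and retest any double needing the product, since feeding leaves the defect in place.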